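A drug-resistant topoisomerase can reach half-maximal DNA breakage at an ordinary drug dose while breaking hardly any DNA. The enzyme looks sensitive because its midpoint is defined by its own collapsed maximum, rather than by the DNA supplied.

Similarly, a mouse ear irradiated on one side seems to gain more deep pigment than it does when judged against its shaded side, which loses pigment for unknown reasons. Neither yardstick holds still.

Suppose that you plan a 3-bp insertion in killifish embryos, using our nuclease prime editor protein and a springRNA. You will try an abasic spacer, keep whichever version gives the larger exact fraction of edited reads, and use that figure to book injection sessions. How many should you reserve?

Each guide would be judged against its own output, so making less can look like doing better. Like the breakage maximum or the shaded skin, total editing may fall, and you would book too few sessions.

In zebrafish embryos, the spacer reduces scaffold read-through without the gain in exact insertions seen in cultured human cells. A pegRNA with a short homology arm gives several times more than a springRNA. We suspect that killifish behave similarly, so please book one pilot first. Include a pegRNA with a roughly 13-nt arm, submit about ten individual embryos per design, and base further bookings on exact reads as a fraction of all reads.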